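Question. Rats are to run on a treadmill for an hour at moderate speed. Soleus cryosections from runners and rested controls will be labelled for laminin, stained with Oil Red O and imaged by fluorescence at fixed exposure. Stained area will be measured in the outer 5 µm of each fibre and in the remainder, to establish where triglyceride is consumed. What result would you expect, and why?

Model answer. The design compares two compartments through a single stain, although one lies against a membrane and the other does not. That assumes the stain reports equally well in both. If it misses some of its target, or picks up other material in one place, the map partly describes the stain. Losses from a poorly detected pool can then pass unseen.

Here, high background may conceal droplets, while membrane lipids may add signal at the rim. I would therefore tentatively expect a peripheral fall with little central change, even if the rats draw on both stores. It would be easy to conclude, wrongly, that central fat is spared.

In human muscle, Oil Red O shifts apparent lipid towards the periphery, and can show peripheral-only depletion where BODIPY 493/503 shows similar losses in both regions. For rats this is a suspicion that needs testing. Stain adjacent fixed sections with BODIPY for 20 minutes in darkness, with runners and controls on the same slide, and image within about a day. Apply uniform thresholds and test whether the exercise effect differs between regions. If the dye is hiding central depletion, BODIPY should reveal it. Claim a peripheral preference only if BODIPY or electron microscopy supports it.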